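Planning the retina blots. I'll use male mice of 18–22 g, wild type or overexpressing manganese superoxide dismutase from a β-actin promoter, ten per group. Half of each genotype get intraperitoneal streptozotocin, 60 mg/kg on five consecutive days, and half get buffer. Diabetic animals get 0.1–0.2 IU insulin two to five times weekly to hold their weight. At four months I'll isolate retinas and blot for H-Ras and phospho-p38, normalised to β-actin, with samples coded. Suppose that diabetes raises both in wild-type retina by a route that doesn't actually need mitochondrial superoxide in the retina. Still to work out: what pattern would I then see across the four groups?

Let's draw the chain from streptozotocin to beta-cell loss, then high glucose, then retinal H-Ras and phospho-p38. We're supposing that the last step bypasses mitochondrial superoxide, so extra dismutase in the retina won't interrupt it.

However, the β-actin promoter also drives expression outside the eye. Could it protect the islets, leaving transgenic mice less diabetic and mimicking retinal protection? Oxidants do contribute to beta-cell injury, but streptozotocin acts mainly through DNA alkylation, which the dismutase doesn't prevent. Protection would have to keep glucose substantially lower for four months after five 60 mg/kg doses. That is possible, but less likely than both genotypes becoming diabetic. Our small, intermittent insulin doses shouldn't erase the hyperglycaemia either.

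So we expect two low bars and two high ones for each marker. Both buffer groups sit near baseline, and both diabetic groups rise by a similar amount, giving a diabetes effect with little genotype effect or interaction. We should confirm comparable glucose, glycated haemoglobin and insulin needs in the two diabetic groups, because a smaller transgenic response would count against our supposition only if their diabetes was equally severe.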